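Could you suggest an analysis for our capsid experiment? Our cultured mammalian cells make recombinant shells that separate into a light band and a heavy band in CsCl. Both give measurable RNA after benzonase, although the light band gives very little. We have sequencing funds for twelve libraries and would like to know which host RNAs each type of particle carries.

Spend half of those libraries on cells that make no shells. Cellular RNA can reach these densities and withstand benzonase without a capsid, potentially swamping your light band.

Run three producing and three mock preparations with equal cell numbers. Align the tubes and take both positions from every gradient, because background changes with density. Handle all twelve fractions identically.

Use edgeR to test each band against its own mock position. Begin with eightfold enrichment and adjusted p below 0.01 to nominate cargo. Merely detecting a transcript, however abundantly, does not establish packaging.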